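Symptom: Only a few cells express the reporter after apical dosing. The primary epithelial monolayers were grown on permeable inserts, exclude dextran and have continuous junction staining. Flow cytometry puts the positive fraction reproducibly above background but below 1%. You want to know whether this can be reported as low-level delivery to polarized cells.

Action: Find out where the positives sit. Unpolarized cells can rest on a sealed sheet and take up the dose. Cytometry mixes them in, and scoring only the top layer enriches for them. Examine each positive in confocal XZ and YZ views. Count those sharing their neighbors' nuclear level and junctional belt as a percentage of all integrated cells, and list those above the belt separately.

Evidence for this artifact is limited, and epithelia can also expel infected cells. Before discounting overlying positives, check whether unexposed inserts carry as many overlying cells, whether earlier positives lie within the sheet, and whether apical washes contain shed positives.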